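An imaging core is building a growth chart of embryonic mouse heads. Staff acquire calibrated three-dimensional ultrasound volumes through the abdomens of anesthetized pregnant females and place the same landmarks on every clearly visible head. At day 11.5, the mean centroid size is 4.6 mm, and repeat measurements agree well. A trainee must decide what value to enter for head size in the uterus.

**When would such a value need scaling up?**

It would after fixation. Bouin's can shrink embryonic heads 26–27% linearly, exceeding the usual 10–20% allowance, so one divides by about 0.735. Labs disagree, so verify that against fresh embryos. Formaldehyde–glutaraldehyde removes only about 2–8%, although scanning in air may still distort shape.

**Does that apply to these heads?**

It does not, because they were imaged alive inside the mother, untouched by fixative.

**What should the trainee enter?**

The trainee should enter 4.6 mm as measured, with its usual uncertainty.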